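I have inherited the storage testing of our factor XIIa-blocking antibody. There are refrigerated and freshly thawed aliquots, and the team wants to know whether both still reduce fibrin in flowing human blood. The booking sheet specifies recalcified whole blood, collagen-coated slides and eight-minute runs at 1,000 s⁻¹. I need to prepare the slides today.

To see lost activity, I need fibrin for good antibody to remove. Bare collagen will give me hardly any, so both aliquots could look identical. I will add collagen spots carrying immobilised tissue factor and base my comparison on those. My instinct says tissue factor bypasses XIIa, but here it can enlarge the absolute effect of blockade.

For each donor and surface, I will subtract antibody coverage from vehicle coverage. Since labs disagree about this behaviour, I will first confirm that corn trypsin inhibitor lowers fibrin, adjusting the tissue factor if it fails.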